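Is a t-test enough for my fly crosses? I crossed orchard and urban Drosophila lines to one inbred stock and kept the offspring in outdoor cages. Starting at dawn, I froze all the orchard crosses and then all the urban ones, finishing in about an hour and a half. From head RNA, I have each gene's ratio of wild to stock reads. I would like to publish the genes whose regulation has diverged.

No test can reliably separate population from collection time in these samples. The stock allele corrects only for changes that scale both copies equally. If the wild allele rises faster after dawn, your urban flies will have higher ratios even when both populations carry identical regulatory variants. For linear drift, the false difference equals the slope times the gap in mean freezing times.

In field plants, a window that short can alter more genes' ratios than population does. The size in flies is less certain. Plot ratios against order within each group, but remember that flat trends cannot clear you. Adding order to your model would rely on extrapolation.

Report this set as confounded and repeat the collection. Pair orchard and urban cages in randomised blocks, alternate between them, and note order, time, collector and position. Then run a precision-weighted regression per gene:

log2(wild/stock) = population + block + collector + cubic in order within collector.

Simplify the cubic if you have few samples. Publish how many genes follow order and how many follow population, showing effects with and without adjustment.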